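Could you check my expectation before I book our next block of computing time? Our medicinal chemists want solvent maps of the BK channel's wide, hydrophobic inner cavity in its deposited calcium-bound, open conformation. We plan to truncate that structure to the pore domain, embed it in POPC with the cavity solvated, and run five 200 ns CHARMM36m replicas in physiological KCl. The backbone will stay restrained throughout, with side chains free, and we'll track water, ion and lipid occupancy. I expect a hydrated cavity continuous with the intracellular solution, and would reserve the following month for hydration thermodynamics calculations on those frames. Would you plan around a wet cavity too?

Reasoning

A hydrophobic cavity can lose its water in simulation, and BK is a plausible candidate. That tendency depends strongly on width and surface character, however, and mainly concerns the narrower, calcium-free conformation. The calcium-bound cavity is wide, with a broad intracellular mouth, which should make emptying it unfavorable.

The next question is whether the model remains equivalent to the deposited open channel. Truncation removes the gating ring and voltage sensors that stabilize opening, so a free pore domain could narrow and then dry. Here the backbone is restrained throughout, which blocks that route. Free side chains can alter local hydration, but are unlikely to close a space this large.

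Lipids could also displace water by reaching through gaps between the inner helices. Those lateral openings are more pronounced in the calcium-free state, and the restraints should keep them from widening. Occasional tail contacts are possible, but a persistent plug seems unlikely, and the planned lipid occupancy analysis would reveal one.

Starting with a solvated cavity might bias all five replicas toward a metastable wet state. That matters most for a pore near its drying threshold, whereas this one should exchange water with the bulk many times in 200 ns. Ion and lipid distributions will converge more slowly, though that is unlikely to overturn the overall hydration. Finally, the restraints mean that the thermodynamics will describe the deposited backbone geometry, which is precisely what the chemists requested.

A hydrated cavity continuous with the intracellular solution is therefore very likely. Book the computing time and reserve the following month as planned.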